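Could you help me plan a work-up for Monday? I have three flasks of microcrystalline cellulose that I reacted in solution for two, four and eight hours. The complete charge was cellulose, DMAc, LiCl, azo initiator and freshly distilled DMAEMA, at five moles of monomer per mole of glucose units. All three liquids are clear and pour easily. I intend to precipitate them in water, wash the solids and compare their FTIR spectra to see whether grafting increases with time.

Your plan is suitable. Direct precipitation becomes misleading when DMAEMA has been polymerized with a divinyl crosslinker such as methylenebisacrylamide. That combination can produce insoluble microgel, which must be centrifuged and filtered out before water traps it in the cellulose. Your charge contains no crosslinker, so the ungrafted PDMAEMA should consist of soluble chains that washing can remove. A preliminary spin would gain you nothing.

Pour each reaction into a large excess of deionized water. Leave the solids soaking for about five days, with fresh water every second day, to draw out solvent, salt, monomer and free polymer. Keep the water cool, since PDMAEMA becomes less soluble on heating. Then dry under vacuum until the weights stop changing.

For each spectrum, divide the ester intensity at 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹, and plot that against reaction time. Rewash one sample to confirm that its value holds steady. Describe the result as a relative grafting index, since entangled chains can survive washing and these bands cannot establish covalent bonding.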